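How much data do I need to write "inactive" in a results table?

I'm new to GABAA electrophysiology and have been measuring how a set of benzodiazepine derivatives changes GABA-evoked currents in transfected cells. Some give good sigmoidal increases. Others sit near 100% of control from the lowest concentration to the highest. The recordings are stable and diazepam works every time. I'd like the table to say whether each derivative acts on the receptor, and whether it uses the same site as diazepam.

You need a second curve for each of those flat derivatives, recorded in flumazenil. A compound that boosts current through diazepam's site and reduces it through another can sit at 100% throughout. Flumazenil takes away the boost, letting the current sink below baseline. Be most suspicious of anything with a 4′ halogen on the pendant phenyl, although each compound needs its own test.

Cover approximately 1–3000 nM, both alone and in 3 µM flumazenil, for anything flat or inhibitory. Your obvious potentiators only need flumazenil near their EC50 and EC80, unless some effect survives, in which case they get full curves too.

Keep GABA around EC10, and put compound and antagonist on before the GABA pulse. Make sure flumazenil wipes out your diazepam response, and patch a new cell whenever a compound lingers.

At every concentration, work out A = I(GABA + compound)/I(GABA) and B = I(GABA + flumazenil + compound)/I(GABA + flumazenil). Correct each with controls recorded on the same schedule, since rundown also shrinks currents. Believe a decrease only if it grows with concentration and its plateau's confidence interval excludes 1, using four or more independent experiments.

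Then fill in your table this way.

- When A is flat but B drops, write "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."
- When A climbs and B holds at 1, potentiation requires the classical site.
- When both climb, the compound either outcompetes flumazenil or also acts elsewhere. Extra flumazenil should suppress the former.
- When both drop alike, inhibition doesn't involve the classical site.
- When neither changes, write "no detectable modulation under these conditions," then try diazepam competition for silent binding.

Don't jump straight to diazepam competition, because inhibition elsewhere would look like antagonism. Also keep your wording cautious, as masking has little evidence behind it and nobody has identified the inhibitory site. A useful cross-check is a receptor with no functional benzodiazepine site, which the compound should inhibit unaided.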